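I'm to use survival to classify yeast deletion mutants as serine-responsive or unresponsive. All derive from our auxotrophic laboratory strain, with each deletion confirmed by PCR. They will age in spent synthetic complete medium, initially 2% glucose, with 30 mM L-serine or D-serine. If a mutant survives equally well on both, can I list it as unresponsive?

Mislabelled mutants would be most people's first concern, but the PCR covers that.

What bothers me is that my zero is a high dose of another compound. Two active treatments can tie just as two inactive ones can. I recall a negative-control protein reagent that, for no known reason, starts activating T cells when enough is given to dendritic cells. If D-serine is active, my "unresponsive" mutant could be benefiting from both isomers.

And in this system D-serine does extend lifespan at 10–30 mM, less than L-serine, without replacing it nutritionally. At 5 mM it doesn't. Genetic dependence shifts too: losing the putative transporter FSF1 blocks L-serine's benefit at 5 mM but leaves strong extension at 30 mM.

I'll give the parent and every mutant their own untreated baselines, test both isomers at 5 mM, repeat at 10 and 30 mM, and classify each dose separately.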